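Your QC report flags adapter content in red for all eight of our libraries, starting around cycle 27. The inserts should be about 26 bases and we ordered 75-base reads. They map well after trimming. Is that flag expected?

Yes, that's exactly what you should see. A 75-base read passes through a 26-base insert and enters the 3′ adapter at cycle 27. The flag is designed for libraries with inserts longer than the reads, so a good short-insert library will fail it. With the same onset in all eight and good mapping afterwards, there's no reason to remake or resequence anything.

You may also see warnings for per-base composition, overrepresented sequences and GC content, largely because about two thirds of each raw read is not insert. After trimming, expect a length distribution warning, which only means the reads now differ in length.

To finish the QC, rerun the report on the trimmed files. The adapter curve should be nearly flat, and lengths should peak around 26 bases with a similar shape in all eight. The trimming log should show adapter found in the great majority of reads. MultiQC makes it easy to compare these side by side.

If you're using Cutadapt, a minimum length of about 18 is reasonable, as it removes adapter dimers and fragments too short to map reliably. I'd also use its option to discard untrimmed reads, since any insert of the intended size must be followed by adapter. Keep trimming by adapter match, because cropping everything to 26 bases would erase the real ends. If your adapters carry random bases or UMIs, extract those before alignment.

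Then carry on with the analysis. For the next run, 50-base single-end reads would be enough if they're cheaper, provided they cover the insert, any inline UMI and about ten bases of adapter.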